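Counting an intermediate overestimates yield whenever a later step can fail independently.

Zinc-finger proteins made for DNA-binding selections often show bright tag fluorescence and the correct band, yet yield no binding motif. Nobody knows why, but a tally of expressed proteins exaggerates the number of useful ones.

In intact Hydra, gadolinium multiplies the actin cups that engulf fluid without detectably adding dye-filled vesicles. Perhaps the cups stall, or the dye stays dim. Ordering fewer animals because cups are plentiful risks a shortage of labelled vesicles.

**Exercise**

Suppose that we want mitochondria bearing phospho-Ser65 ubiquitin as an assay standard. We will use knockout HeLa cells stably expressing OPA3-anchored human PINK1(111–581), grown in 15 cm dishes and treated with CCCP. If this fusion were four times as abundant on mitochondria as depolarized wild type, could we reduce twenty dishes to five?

**Solution**

The calculation converts enzyme into product, just as one might convert bands into motifs or cups into vesicles. It assumes activation, so five dishes could supply far too little, and so could twenty.

Anchored PINK1 can accumulate without detectably phosphorylating ubiquitin or Parkin, even after depolarization. Activation probably requires engagement with the TOM import complex, which the anchor skips. Results vary between laboratories, and some report Parkin recruitment, so run a pilot.

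Compare the anchored fusion, HSP60-presequence PINK1(111–581), wild type and kinase-inactive D384A after three hours in vehicle or 10 µM CCCP. Keep both fusions intact from Ile111, where a predicted helix needed for activation begins. Calculate dish numbers from phospho-ubiquitin recovered per dish, and until then budget twenty dishes of wild type.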